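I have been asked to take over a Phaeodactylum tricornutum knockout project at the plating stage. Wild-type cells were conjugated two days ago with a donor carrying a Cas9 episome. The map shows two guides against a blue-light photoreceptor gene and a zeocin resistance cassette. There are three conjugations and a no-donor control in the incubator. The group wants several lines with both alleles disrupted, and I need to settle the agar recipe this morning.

Does this call for adenine? I remember that it matters when fresh APT knockouts of this diatom are selected on 10 µM 2-fluoroadenine. In that case, 5 µg/ml adenine brings through substantially more mutants without spoiling the selection, although the biochemistry suggests leaving it out.

Looking at the map again, though, both guides cut the photoreceptor gene, and the marker is zeocin resistance. These cells will keep their APT and will never meet 2-fluoroadenine. I have no reason to expect a benefit, and that dose harms cells with normal APT. The ordinary plates are the right ones.

I will pour our usual half-salinity L1 agar with our standard zeocin concentration and spread each conjugation at a couple of densities. The no-donor cells will go on the same batch, where they should die. When colonies are large enough, I will restreak them and sequence across the target sites. Growth on zeocin only indicates that the episome arrived, so I will subclone any mixed colonies and check both alleles before handing over the lines.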